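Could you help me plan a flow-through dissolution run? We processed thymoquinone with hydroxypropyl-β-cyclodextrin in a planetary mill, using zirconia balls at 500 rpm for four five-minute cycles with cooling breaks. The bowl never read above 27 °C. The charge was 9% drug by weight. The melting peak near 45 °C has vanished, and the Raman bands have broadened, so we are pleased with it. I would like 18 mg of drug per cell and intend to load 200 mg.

A melting point of 45 °C is very low for a reactive compound in a planetary mill. Cooling breaks limit the bowl temperature, but each collision still delivers heat and shear. Lost drug would also erase the melting peak, and broad bands cannot establish integrity.

1. Before loading any cells, extract three fresh portions and quantify intact thymoquinone by HPLC. Include unprocessed blend to verify the extraction. I cannot predict your loss, which could be negligible or a large fraction.
2. Divide drug found by powder mass, and compare that loading with 9%, correcting for moisture.
3. If it falls short, lengthen the extraction and analyze bowl and ball rinses for stuck material.
4. Load 18 mg divided by the measured fraction. At a hypothetical 6%, that means 300 mg, and your 200 mg would level off at 67% even when fully dissolved.
5. If much is missing, compare freeze-dried and spray-dried batches by recovery. Alternatively, assay a slower milling time course to see whether crystallinity goes before content does.
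6. Afterwards, reconcile the drug in the eluate and cell with the assayed dose.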